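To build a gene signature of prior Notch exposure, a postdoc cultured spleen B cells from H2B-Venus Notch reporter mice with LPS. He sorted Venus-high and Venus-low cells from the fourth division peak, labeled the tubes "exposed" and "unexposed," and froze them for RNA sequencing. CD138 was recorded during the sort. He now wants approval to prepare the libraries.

These libraries could yield a plasma cell signature under a Notch label. Even within one generation, Venus-low cells become more common as CD138 rises, so matching divisions does not match differentiation. Check CD138 in both sort gates, and if it differs, sort again within a narrow CD138 window. Drop the label "unexposed" as well. Around half of marginal zone cells are dim before culture while expressing plenty of the Notch target Hes1, and they appear especially primed to differentiate. Measure Hes1 and Dtx1 in bright and dim starting cells before assigning either group a history.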